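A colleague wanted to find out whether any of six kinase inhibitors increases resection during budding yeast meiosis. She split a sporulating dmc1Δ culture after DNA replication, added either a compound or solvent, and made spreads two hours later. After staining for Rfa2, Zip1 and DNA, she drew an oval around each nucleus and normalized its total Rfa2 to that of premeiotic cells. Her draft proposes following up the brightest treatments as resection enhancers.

**Review.** The ovals may enclose more than resected DNA. Meiotic yeast spreads can carry bulky RPA clumps where DAPI is faint, even in rad50S cells that cannot resect their breaks. Their frequency rises as Red1 drops. Whether inhibitors also alter it is unknown, but one that did could become a false hit. Premeiotic cells would miss any clumping that requires meiosis or breaks.

She should examine her overlays and, if clumps are present, repeat every treatment in rad50S cells. Those images should supply area and DAPI thresholds for blind use on all samples. For each treatment, she should give the proportion of at least 100 Zip1-positive nuclei containing clumps. Separately, she should sum foci and tracks on the remaining chromatin of all those nuclei, subtracting retained area multiplied by background per pixel.

Because this correction is unproven, she must check that it brings rad50S near baseline and that hits persist across sensible thresholds. A compound should be called an enhancer only after a hotspot Southern blot shows longer tracts, with break abundance assessed separately.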